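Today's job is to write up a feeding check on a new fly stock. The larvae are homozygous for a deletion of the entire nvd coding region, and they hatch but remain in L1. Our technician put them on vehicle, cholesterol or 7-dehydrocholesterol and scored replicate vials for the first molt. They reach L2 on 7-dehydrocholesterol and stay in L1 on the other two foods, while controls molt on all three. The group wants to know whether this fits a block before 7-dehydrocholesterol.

Extra substrate can raise hormone output through an impaired step only if that step retains some activity. This is why L2 counts can mislead after RNAi. When many enzymes are merely reduced, either early sterol may buy most larvae one molt, and I would need to compare their L3 fractions with that on ecdysone before locating anything.

These animals lack the whole coding region, though. There is no weakened Nvd enzyme for surplus cholesterol to drive harder, so a compound that restores molting should be entering beyond the missing reaction. The lack of response to cholesterol is what I would expect. The first molt is an adequate endpoint for the question I was given.

I'll make the ordinary comparison of L2 proportions between each sterol and vehicle, treating vials as replicates and reporting the differences with confidence intervals. My write-up will say that 7-dehydrocholesterol bypasses the arrest, consistent with failure to convert cholesterol to 7-dehydrocholesterol. I don't need to request another feeding series.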